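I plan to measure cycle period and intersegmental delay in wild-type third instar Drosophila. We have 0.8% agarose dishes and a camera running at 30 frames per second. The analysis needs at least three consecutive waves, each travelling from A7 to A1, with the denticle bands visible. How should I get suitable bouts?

Needing an unbroken run of cycles raises the question of whether the animal supplies one unprompted. If a behaviour is rare and brief, waiting yields only fragments. Backward crawling is like that, which is why it is induced with a filament of dental floss left tied around the thorax.

Your waves, however, run from tail to head. That is forward crawling, the larva's ordinary gait, and long runs come freely.

Simply put a larva on thin agarose, invert the dish to see the bands, allow 30 seconds, and film for 1–2 minutes. Choose straight stretches of spontaneous crawling, and expect a period of about a second.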